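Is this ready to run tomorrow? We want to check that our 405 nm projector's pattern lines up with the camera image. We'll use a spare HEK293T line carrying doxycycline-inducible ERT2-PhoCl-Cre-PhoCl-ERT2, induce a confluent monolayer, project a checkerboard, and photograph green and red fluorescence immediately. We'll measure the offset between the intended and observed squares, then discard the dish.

That construct gives me pause, because its enzyme needs two separate cuts to get free. When each cut is incomplete, few molecules receive both. Possibly for that reason, Cre flanked in this way can photoconvert in stable, inducible cells while leaving a recombination reporter untouched. Anyone using the red squares as proof of recombination could be badly misled.

Your measurement, though, is the position of the colour change itself. PhoCl turns red where the light lands, whether or not Cre subsequently reaches the nucleus. Release may well fail in your dish, but that cannot move the squares.

Go ahead with the line you have. Keep to your immediate imaging, since the red fades within minutes, overlay the picture on the intended pattern, and enter the offset as your projector correction.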